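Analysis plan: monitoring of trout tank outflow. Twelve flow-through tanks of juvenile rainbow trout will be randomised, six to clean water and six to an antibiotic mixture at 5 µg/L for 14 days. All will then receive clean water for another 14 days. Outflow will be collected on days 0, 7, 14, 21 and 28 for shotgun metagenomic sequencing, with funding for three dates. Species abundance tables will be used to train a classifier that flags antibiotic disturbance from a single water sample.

A classifier trained with every post-dose sample marked positive could learn to flag normal water. The shift in water can fade within a week of washout while fish skin remains altered, and at low doses it may take two weeks to emerge. With one exposure date and one washout date, half the positives could resemble controls, encouraging false alarms and recognition of individual tanks. Labels will therefore follow the water's own divergence.

1. We will filter and freeze water on all five dates and reserve two tanks per group for testing.
2. Day 14 will be sequenced first in both groups, because it should give the clearest contrast. Day 0 will follow, then day 21 to test fading. Day 7 will replace day 21 if early detection becomes the priority.
3. Baseline and control samples will be labelled undisturbed. Provisionally, treated samples will be disturbed on day 14, uncertain on day 7, and without detectable disturbance from day 21. Exposure history will be stored separately.
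4. Using training tanks only, we will calculate Bray–Curtis dissimilarities at equal read depth and run PERMANOVA within each date, permuting whole tanks. Same-day controls are essential because untreated tanks drift.
5. A treated set will be confirmed as disturbed only if treated-to-control distances exceed both control-to-control distances and the between-group distances at baseline. Ambiguous sets will be omitted from training.
6. We will report R², the treatment sum of squares divided by the total, beside its chance expectation of 1/(n−1). For eight training tanks, that is about 0.14.
7. In the reserved tanks, we will check whether scores rise with exposure and fall after washout.

The expected timings rest on limited 16S evidence, and low power may partly explain the apparent fading, so our own comparisons will take precedence. Control-like outflow will not be reported as recovery of the trout.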